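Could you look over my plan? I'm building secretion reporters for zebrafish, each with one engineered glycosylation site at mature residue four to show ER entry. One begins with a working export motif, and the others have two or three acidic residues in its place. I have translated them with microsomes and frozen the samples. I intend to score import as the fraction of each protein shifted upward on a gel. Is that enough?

No, because an imported, normally cleaved reporter can miss its glycan when acidic residues precede the intact sequon. It would run 2–3 kDa below your working-motif reporter, which can be glycosylated even with its receptor binding alongside during synthesis. Score import by proteinase K protection instead. Then run each reporter beside its own asparagine-to-glutamine control and digest with PNGase F. Comigration without a digestion shift indicates no glycan. Some acidic constructs remain glycosylated, and the limited findings differ among labs, so check each reporter, including in fish.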